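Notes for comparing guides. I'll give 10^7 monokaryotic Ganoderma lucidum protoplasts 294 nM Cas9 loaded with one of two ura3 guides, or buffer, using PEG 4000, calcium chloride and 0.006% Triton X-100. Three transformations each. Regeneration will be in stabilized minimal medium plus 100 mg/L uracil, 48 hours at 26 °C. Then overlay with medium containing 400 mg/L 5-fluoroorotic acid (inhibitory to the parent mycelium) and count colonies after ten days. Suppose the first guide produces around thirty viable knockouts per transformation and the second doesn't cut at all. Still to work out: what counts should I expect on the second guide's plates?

Let's start with what separates the second guide's plates from the buffer plates. Both get PEG, calcium, Triton and the same recovery, and Cas9 that never cuts should add no appreciable mutagenesis. So we are really estimating the background of the selection.

Could spontaneous resistance supply many colonies? We start with 10^7 protoplasts, but only a fraction regenerate, roughly 0.1 to a few percent, leaving around 10^4 to a few times 10^5. At a rough resistance frequency of 10^-7 to 10^-6, we get well under one colony per transformation. To rival thirty, we would need a frequency near 10^-4 or higher, which is unlikely unless the starting culture already carried a resistant sector.

Could unedited cells escape? We established inhibition on parent mycelium, whereas these cells get a 48-hour head start with uracil, and diffusion into the lower layer dilutes the drug, by about half if the volumes are equal. That could allow some faint growth beneath the overlay. But at 48 hours they are still tiny germlings with active Ura3, and they keep making toxic fluoronucleotides as they grow. To be counted, they must sustain growth for ten days and push into the layer where the drug was applied. Stalled specks are much likelier than proper colonies, and the buffer plates would reveal any leakiness equally.

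So we should expect zero colonies on most of the second guide's plates, occasionally one or two, matching buffer and clearly below the first guide's roughly thirty per transformation.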